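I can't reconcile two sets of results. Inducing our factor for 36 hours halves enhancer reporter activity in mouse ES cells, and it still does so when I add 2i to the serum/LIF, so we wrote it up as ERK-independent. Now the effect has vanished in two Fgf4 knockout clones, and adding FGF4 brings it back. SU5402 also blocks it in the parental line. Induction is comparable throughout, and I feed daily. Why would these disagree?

My best bet is that ERK wasn't fully off in your 2i condition. With CHIR99021 present, phospho-ERK can return from about 8 hours after feeding despite 1 µM PD0325901, whereas PD0325901 alone in serum/LIF tends to keep it down. This may not hold in every lab, so check your cells. MEK inhibition also relieves negative feedback on RAF, so continued FGF4 input can restore some ERK activity even with daily feeding. The knockout and SU5402 remove that input. I'd hold the ERK-independent claim while you separate three possibilities.

1. ERK is breaking through, particularly if your factor raises Fgf4 or its receptor. Blot for phospho-ERK and total ERK in serum/LIF with 2i or PD0325901 alone, with and without induction, at 2, 8, 12, 24 and 36 hours, taking the 24-hour sample before feeding. Measure Egr1, Dusp6, Spry4 and Fgf4 by qPCR too. If activity returns even without CHIR, use fresh PD0325901, raise it from the usual 1 µM to 2 or 3 µM, and replace it every 12 hours.

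2. FGF4 is acting through another branch, such as PI3K/AKT or PLCγ. Both results would then be right, since 2i leaves the receptor active. If ERK proves silent, check phospho-AKT and try a PI3K inhibitor, watching viability.

3. CHIR99021 changes how the enhancer is regulated. GSK3 inhibition could allow repression by a route that doesn't need FGF, so test the two inhibitors separately, and check whether CHIR restores repression in the knockouts.

The quickest discriminating experiment is to repeat your parental induction and the FGF4 rescue in both clones with 0, 1 and 3 µM fresh PD0325901, added an hour beforehand, without CHIR. Include an arm combining it with an ERK inhibitor such as SCH772984, and read phospho-RSK or target transcripts to confirm the block. If repression disappears, the effect needs ERK. If it survives with those targets silent throughout, you can call it FGF-dependent but ERK-independent. If toxicity muddies the result, shorten the treatment and measure nascent reporter RNA.

Lyse directly on the plate, because ERK rebounds within minutes of inhibitor washout. Also compare raw uninduced reporter values, since an enhancer that has already lost its activity without FGF4 leaves nothing to repress.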